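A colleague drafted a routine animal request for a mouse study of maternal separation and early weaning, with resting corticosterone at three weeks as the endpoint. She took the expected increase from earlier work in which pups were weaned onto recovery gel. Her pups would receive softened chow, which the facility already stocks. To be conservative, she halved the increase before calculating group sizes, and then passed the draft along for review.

Shrinking a borrowed effect is the customary precaution, but it assumes that some of the effect survives the change of food. Gel that is short of protein and vitamins may itself drive the rise, while chow-fed pups can match controls in both weight and corticosterone. Half could still be a gross overestimate. Since the evidence is narrow, she should pilot several chow-fed separated litters against normally reared ones and size the study from that. If the difference is near zero, she should change the outcome, or use gel and acknowledge the nutritional stress.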